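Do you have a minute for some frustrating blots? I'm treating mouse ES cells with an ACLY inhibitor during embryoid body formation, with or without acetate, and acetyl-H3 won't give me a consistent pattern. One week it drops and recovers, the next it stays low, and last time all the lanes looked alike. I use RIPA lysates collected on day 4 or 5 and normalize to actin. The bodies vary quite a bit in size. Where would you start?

I'd start with the extraction. RIPA leaves a variable share of histones in the pellet, and actin can't correct for that. In order of likelihood, I'd fix these:

1. Histone recovery is probably inconsistent. Lyse directly in hot 1 to 2% SDS and sonicate, or extract nuclei overnight in 0.2 M HCl. Add 5 to 10 mM sodium butyrate to washes and any nuclear isolation buffer. Normalize to total H3, loading about 1 to 2 µg of histones on a 15% gel with a 0.2 µm membrane. Run a dilution series, since saturation can make all lanes look alike.
2. The bodies differ in stage and nutrient access. Make hanging drops or use low-attachment U-bottom wells with 500 to 1,000 cells each, pool them, and always harvest on the same day.
3. Exposure may vary. Acetylation turns over quickly, so harvest a fixed time after fresh inhibitor and acetate (try 5 mM, six hours). Keep one serum lot, because serum contains acetate.

The quickest check is to sonicate any saved RIPA pellets in SDS and blot them beside their supernatants for total H3. A substantial, variable pellet signal implicates extraction.

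If the pattern still wanders, test H3K27ac or H3K9ac in a short monolayer treatment, with a trichostatin A positive control. No drop there points toward the inhibitor or its dose.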